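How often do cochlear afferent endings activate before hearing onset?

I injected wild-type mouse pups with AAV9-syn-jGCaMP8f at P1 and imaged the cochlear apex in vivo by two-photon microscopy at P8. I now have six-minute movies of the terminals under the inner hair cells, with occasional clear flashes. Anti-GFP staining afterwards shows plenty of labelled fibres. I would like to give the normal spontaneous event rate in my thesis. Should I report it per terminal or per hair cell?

Either figure could be roughly ten times too low. Terminals are tiny, and neonatal viral delivery probably leaves them too dim for small transients to clear the noise. Staining does not establish live brightness, and normalising to labelled terminals cannot restore missed events.

Measure the baseline in Snap25-GCaMP6s pups, or use NeuroD1-Cre with Cre-dependent GCaMP6f. Keep the cochlear duct sealed and record pillar and modiolar terminals for at least five minutes. Replace defocused frames, correct drift, interpolate across gaps and segment the terminals. Calculate ΔF/F0 = (F − F0)/F0, with F0 as baseline fluorescence. Count peaks above twice the trace's standard deviation that last over 200 ms at half maximum, then divide by recording time.

You can then report both rates. For each hair cell, pool its terminals and merge peaks within one second, expecting around one or two events per minute.

Your existing movies give lower bounds. The expression explanation has not been tested in isolation, so plot rate against baseline brightness and noise to see whether dim terminals look quieter.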